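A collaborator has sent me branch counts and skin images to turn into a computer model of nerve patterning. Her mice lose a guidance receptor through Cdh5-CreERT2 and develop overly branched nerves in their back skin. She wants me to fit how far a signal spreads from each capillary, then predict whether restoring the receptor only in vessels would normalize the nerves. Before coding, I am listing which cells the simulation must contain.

Perineurium belongs on my list. This nerve covering expresses VE-cadherin, so her driver acts there too, and removing a receptor from it can modify branching. Fitting capillaries alone would force any sheath effect into my signaling range and make rescue look assured.

I will treat the counts as a Cdh5-expressing-cell phenotype and build vascular, perineurial and combined versions, since her receptor's site of action is untested. Ranking them requires new animals. I will ask for a Krt19-CreERT knockout, scored within its few labeled nerves, and an endothelial knockout shown to leave perineurium unrecombined.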